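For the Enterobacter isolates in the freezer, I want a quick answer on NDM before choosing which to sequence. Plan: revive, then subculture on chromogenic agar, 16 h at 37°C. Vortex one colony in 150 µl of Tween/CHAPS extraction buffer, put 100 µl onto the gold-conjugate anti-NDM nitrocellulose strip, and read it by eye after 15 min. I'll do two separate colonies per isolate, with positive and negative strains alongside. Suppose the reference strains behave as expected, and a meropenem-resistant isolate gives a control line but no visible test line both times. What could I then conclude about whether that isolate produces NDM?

The test line forms when NDM protein bridges a gold-labelled antibody and an antibody fixed to the membrane. It responds to antigen, regardless of meropenem resistance. The control line shows that liquid and conjugate migrated, while the positive strain shows that extraction and detection worked. An isolate without NDM would give exactly the pattern described.

Colony pigment is one possible interference, since Enterobacter is usually coloured on chromogenic agar. However, these pigments are largely insoluble, and one colony is dispersed in 150 µl, so most colour should remain with debris in the sample pad. Pigment has no particular reason to collect at the test line, and a false line is not at issue when none appeared. Hiding a true line would require obvious staining of the reading window. A distinct control line on a pale background makes that very unlikely.

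A second possibility is NDM that escapes detection. A fresh colony contains very many cells, detergent releases the membrane-anchored enzyme, and production sufficient to cause resistance should normally be well above the detection limit. Common variants differ by few residues and are generally recognised. Very weak expression or an altered epitope remains possible but uncommon. Plasmid loss during storage or subculture matters mainly if resistance was measured only before freezing, and a meropenem disc on the revived culture would address that.

The reasonable conclusion is that the isolate, as tested, very probably does not produce NDM, and it can be classed as NDM-negative when choosing what to sequence. It may still produce another carbapenemase, such as KPC, OXA-48-like, VIM or IMP, or combine AmpC overproduction with porin loss. It remains worth sequencing if the aim includes explaining its resistance.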